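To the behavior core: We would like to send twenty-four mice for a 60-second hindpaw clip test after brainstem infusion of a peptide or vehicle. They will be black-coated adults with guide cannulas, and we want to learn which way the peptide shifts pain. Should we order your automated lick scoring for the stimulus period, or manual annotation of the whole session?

The automated service recognizes one behavior and treats everything else as no response. Any detector that narrow can read low when a subject moves on to a more intense activity that it wasn't built to see.

Here it would miss shaking of the clipped paw, which increases in strongly responding mice and probably cuts into their licking. A peptide that aggravates pain could come back from us labeled analgesic.

Please order manual annotation. We will film a baseline after infusion, the clip minute and five minutes of recovery, and report seconds and bouts of both behaviors. Specify shaking during the clip, licking during the clip and licking afterward as your main outcomes. If peptide-treated mice shake more and carry on licking after vehicle-treated mice have stopped, read that as a heightened response even if they lick less during the pinch.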